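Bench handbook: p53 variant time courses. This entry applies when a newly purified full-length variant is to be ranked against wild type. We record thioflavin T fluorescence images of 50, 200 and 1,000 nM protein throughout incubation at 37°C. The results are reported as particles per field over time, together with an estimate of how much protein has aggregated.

A rushed run with 10 or 20 µM dye can make a variant look too stable, because those levels inhibit dilute p53 aggregation. No correction factor is established.

1. Begin with 1 µM dye throughout, from stock filtered and then quantified by absorbance. Detection needs no molar excess.
2. Grow the most dilute sample that aggregates in 0, 0.5, 1, 5 and 10 µM dye. Equalize dye at the end so that staining cannot mask losses. Keep the lowest level visible live whose counts, areas and intensities match the dye-free control.
3. Average 50 frames of 50 ms and bandpass filter, which finds dim particles without extra dye. Score each as Σ(I − B)/B, using pixel intensity I and background B.
4. Follow fixed fields in 30 µL droplets, away from the walls of a sealed, humid glass-bottomed chamber, because transfers lose aggregates.
5. Pilot for up to 72 hours, since 50 nM needs at least a day.
6. Calculate aggregated protein as initial minus measured soluble protein. Fit particles below the solubility limit separately, as they may be oligomers.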